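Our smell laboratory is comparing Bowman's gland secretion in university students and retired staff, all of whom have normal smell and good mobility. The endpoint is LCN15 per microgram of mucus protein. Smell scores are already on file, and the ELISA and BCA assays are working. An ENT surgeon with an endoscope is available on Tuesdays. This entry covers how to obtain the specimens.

1. **Collect by head-down lavage, even when the surgeon is available.** Expect about tenfold more LCN15 per unit protein than from a cleft sponge. Sponges yield concentrated fluid, but probably draw mainly on respiratory lining however accurately they are placed.
2. **Position the donor kneeling, forehead on the floor, and instill 1 mL of 37°C saline into one nostril.** Hold for one minute so it can pool in the cleft. An upright rinse may miss this region.
3. **Catch the outflow as the donor stands.** Snap-freeze it in liquid nitrogen and keep it at −80°C to limit degradation.
4. **Leave a sponge in the nostril for ten minutes.** This supplies a respiratory reference.
5. **Divide LCN15 by total protein in both specimens.** This cancels dilution, so the age groups can be compared on their lavage ratios.
6. **Divide the lavage ratio by the reference ratio.** This enrichment indicates origin, which yield cannot. Review posture first if it is low. Supporting evidence is slim, so check every donor.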